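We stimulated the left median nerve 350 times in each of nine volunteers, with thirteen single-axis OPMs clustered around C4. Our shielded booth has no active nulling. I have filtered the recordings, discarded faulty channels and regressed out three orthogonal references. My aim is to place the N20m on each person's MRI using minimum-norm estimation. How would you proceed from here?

Add first-order homogeneous field correction provisionally, because interference surviving regression can displace your maximum. Expect to lose about half the sensor amplitude, but possibly far more noise. Stack the n unit orientations into N, apply I − N pinv(N) to data and lead field, and whiten at rank n − 3.

Judge it by SNR on the same trials, corrected and uncorrected. Divide the absolute difference between the 3 ms peak mean and the baseline mean (−200 to −100 ms) by the baseline standard deviation. Retain the correction if SNR improves across volunteers and the maximum sits near the central sulcus.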